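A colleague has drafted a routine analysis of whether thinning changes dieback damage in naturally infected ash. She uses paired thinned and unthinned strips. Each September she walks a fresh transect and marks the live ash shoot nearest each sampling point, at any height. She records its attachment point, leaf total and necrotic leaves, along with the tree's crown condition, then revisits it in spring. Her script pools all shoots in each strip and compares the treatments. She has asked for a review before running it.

The main weakness is that the nearest live shoot may be a different kind of growth in different strips. Where crowns have died, it will often be a vigorous collar sprout. These can have far less leaf necrosis and spring mortality than branch shoots, so a strip full of ruined saplings could appear protected.

She should first tabulate, by strip, the share of shoots exceeding 20 leaves. If that share is a third and almost none of them die, pooled mortality falls by about a third without any benefit to ordinary branches.

She should then plot both responses against leaf total and attachment point within strips and years, adjusting the threshold if necessary. The sprout advantage comes from limited, unadjusted observations, and its cause is unknown.

The treatment comparison should use ordinary shoots and preserve the pairing, with vigorous shoots and crown condition reported alongside. Her pooled script can serve as a sensitivity analysis. A thinning effect that appears only there may reflect the mix of shoots. Next September, she should mark comparable branch terminals throughout.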